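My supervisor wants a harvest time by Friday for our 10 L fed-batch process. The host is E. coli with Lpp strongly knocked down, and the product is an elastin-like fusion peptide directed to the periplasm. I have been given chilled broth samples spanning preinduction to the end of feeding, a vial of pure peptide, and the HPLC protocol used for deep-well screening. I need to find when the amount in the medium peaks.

Most people would acidify the supernatants, spin them and queue the injections, perhaps with a spike for reassurance. But with this much Lpp depletion in a stirred tank, that could lose nearly all my product. The cells shed membrane vesicles, and the peptide probably stays inside them during acid treatment. A spike would show only that free peptide survives, while the deep-well history tells me little about reactor broth.

So I will spin out the cells and heat the otherwise untouched supernatant in SDS sample buffer. Each Tricine gel gets several sample dilutions, a pure peptide series and the preinduction sample to show host bands. I will stain with Coomassie and use only intact bands in the linear range. Band micrograms over microliters of original supernatant gives g/L, and multiplying by the liquid fraction converts that to a broth basis.

Enclosure is unproven for my peptide, so I will also inject early, middle and late samples. Unless HPLC agrees within replicate error at all three, Friday's recommendation comes from the gels, with their lower precision stated.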